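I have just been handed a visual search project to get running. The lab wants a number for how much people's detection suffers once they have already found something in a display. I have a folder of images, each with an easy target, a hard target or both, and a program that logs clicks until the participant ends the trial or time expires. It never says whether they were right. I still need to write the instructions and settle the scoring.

Every miss in these data will come from someone either choosing to stop or running out of time, so I need to think about what makes people stop. If I simply describe my folder and say "one or two targets", anyone who has found nothing knows there is more to find. Anyone who has found one can leave comfortably. I would be buying extra hits on lone hard targets and almost no extra double finds. Lone targets are my baseline, so my own sentence would inflate the effect.

Would people adjust with experience? I shouldn't count on it. Without feedback, an overlooked target looks just like an absent one, so starting beliefs can last all session.

The wording comes first, then. I'll write, "You may find no targets, one or two. Click each, then end the trial." I'll make sure nobody promises otherwise aloud and that the program accepts a trial with no clicks. I'll also mix in some empty images, because I don't want to mislead anyone.

Next I need comparable images. From every two-target image I'll build an easy-only and a hard-only version, swapping the other target for a distractor, and scatter these across blocks.

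Each person's subsequent search miss score will be P(easy hit alone) × P(hard hit alone) − P(both hit together). That is what independence predicts, less what they achieved.

I'll pilot to see whether people really will give up with nothing. Counting timeouts at the limit, I want total search times on single-target misses to resemble those on hits. Misses piling up at the deadline, especially with stray clicks, would send me back to the instructions and controls.

My write-up will quote the wording and show single-target and dual-target accuracy separately, so readers can tell which drives any disagreement with other labs. I can't call the score expectation-free, and the evidence is too slim to say exactly how much wording will shift it.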